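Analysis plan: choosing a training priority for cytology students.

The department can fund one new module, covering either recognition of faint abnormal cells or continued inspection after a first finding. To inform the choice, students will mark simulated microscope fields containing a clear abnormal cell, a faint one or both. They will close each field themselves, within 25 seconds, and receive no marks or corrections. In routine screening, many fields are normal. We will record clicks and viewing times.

The choice depends on a realistic single-cell baseline, so students will read: "A field may be entirely normal, or may contain one or two abnormal cells." We will add normal fields, accept unmarked submissions, and ensure that tutors never describe the set as all abnormal.

Announcing an abnormality in every field would keep students looking until their first find. This would flatter their detection of lone faint cells while doing little for pairs. A recognition weakness could be masked and the loss after a first finding overstated, steering us towards the wrong module.

Each two-cell field will have two counterparts, shown in other blocks, with one or the other abnormal cell replaced by a normal one. For each student, we will calculate:

Loss = P(clear found alone) × P(faint found alone) − P(both found).

If pilot misses on single-cell fields cluster at the deadline while hits finish well before it, we will revise the instructions and controls.

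A substantial loss will favour the continued inspection module. Poor detection of lone faint cells with little loss will favour recognition. The committee will receive all three rates and the exact script.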